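A control that produces some of the measured signal sets zero too high, and small effects vanish beneath it. Variants of the methylating enzyme EZH2, for example, are scored in knockout cells. Cells given empty vector can retain more methylation than cells given dead enzyme, possibly because a related enzyme steps in. Subtract the empty-vector value, and a weak variant may score nothing.

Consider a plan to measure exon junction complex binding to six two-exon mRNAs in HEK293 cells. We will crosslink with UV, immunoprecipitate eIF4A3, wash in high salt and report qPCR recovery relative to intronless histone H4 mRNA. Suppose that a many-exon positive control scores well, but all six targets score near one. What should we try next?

Every score here depends on a reference whose inactivity is untested, and any activity it has is removed from the targets. H4 corresponds to the empty vector, and the six mRNAs to the weak variants. If H4 and a target were each fourfold above true background, the target would score one and be wrongly called unbound.

This is a real possibility, because eIF4A3 and Casc3 crosslink to intronless mRNAs, including histone mRNAs, though less than to spliced ones. Findings vary between laboratories, so the bias for this reference must be measured. Whereas the enzyme assay needs a better construct, swapping in another intronless RNA could repeat the problem.

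Before altering the washes, therefore, change the denominator. Divide each lysate among input, specific immunoprecipitation and a control with the same amount of matched IgG. Calculate each amplicon's enrichment as specific percent input over control percent input. Treat H4 as possibly weakly bound unless it lies near IgG and is unaffected by confirmed eIF4A3 depletion.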